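A total overstates the component it is named after whenever something else is counted with it.

When drugs are extracted from plasma into detergent, heavy salting can sandwich the detergent between two watery layers. Pouring off the top leaves the bottom one behind, and the recorded "extract volume" is too large until that layer is drawn off.

Likewise, maximum glycolysis is estimated from how quickly drug-treated cells acidify their medium. Even sugar-free cells register some acidification, probably from another acid source or a measurement overestimate, so calling it all glycolysis can exaggerate capacity.

**Exercise**

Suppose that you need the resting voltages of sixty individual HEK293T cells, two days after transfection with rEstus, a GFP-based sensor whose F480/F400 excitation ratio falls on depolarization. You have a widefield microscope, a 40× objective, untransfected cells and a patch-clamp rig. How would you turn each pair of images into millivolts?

**Solution**

Choosing pixels defines a total, and any unresponsive material within it will be interpreted as responding. A whole-cell outline retains internal sensor as decanting retains the bottom layer, and its light, like the sugar-free acidification, survives the routine correction.

This extra layer is easy to miss. Internal spots can be dark at 480 nm yet bright at 400 nm, probably through acidity. They enlarge the denominator by differing amounts, and just 10% extra makes −50 mV read near −41 mV.

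Subtracting untransfected cells cannot remove sensor fluorescence, so separate it spatially, as the extraction chemist would. Draw a band matching the visible rim at 480 nm, and delete portions touching spots at 400 nm. Divide the background-subtracted means from those identical pixels, then convert using a curve from voltage-clamped cells selected by the same rule.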